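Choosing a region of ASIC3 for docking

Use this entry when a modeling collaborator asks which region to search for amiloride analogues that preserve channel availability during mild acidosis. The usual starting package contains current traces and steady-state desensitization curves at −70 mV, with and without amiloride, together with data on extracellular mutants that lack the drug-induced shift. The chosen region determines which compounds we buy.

Amiloride's gating effects differ in their voltage dependence. Its steady-state shift nearly vanishes at positive voltage, where pore block weakens, while its other gating effects persist. Docking around the extracellular mutations could therefore target the wrong region.

1. Collect control and 1 mM amiloride curves at both −70 and +50 mV, since this comparison matters most. Start at pH 8, condition for 20 seconds and test at pH 6. Include drug only during conditioning. Try longer conditioning, because the drug slows equilibration.

2. Sample every 0.05–0.1 pH units near the control midpoint, because the positive-voltage shift may be only about 0.1. Retain acidic points in case it is larger.

3. Match pipette solutions and calcium, and run concurrent controls. The shift varies between datasets and shrinks markedly as calcium rises.

4. Fit normalized responses to 1/[1 + 10^(n(pH50 − pH))]. Let n vary, because amiloride flattens the curve. Calculate the control-minus-drug midpoint at each voltage.

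5. At both voltages, also measure fractional block, the desensitization time constant and the pH 7 to pH 6 current ratio, which roughly cancels block. Expect the drug's effects on the last two to persist, so neither can substitute for the curves.

6. Inspect each mutant without drug. E79A and E423A move the baseline midpoint by half a unit or more, so their lost response may reflect disrupted gating. The pore mutation G445C is more informative, because it spares the baseline while removing most of the shift, although it requires coexpression with wild type.

7. Prioritize the outer pore if the voltage and pore-mutant results agree. Scarce opening during conditioning is no objection, since amiloride appears to bind closed and desensitized channels too. Tell the modeler that this evidence neither proves the site nor excludes others, and repeat the voltage comparison on purchased analogues.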